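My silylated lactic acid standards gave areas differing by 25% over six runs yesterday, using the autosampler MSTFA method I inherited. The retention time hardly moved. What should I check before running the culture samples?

Check for water first, since it consumes MSTFA and hydrolyzes silylated lactate. Dry the standards fully, as the sodium salt to limit evaporation losses, and use fresh reagent and dry, alcohol-free syringe washes.

To locate the problem, heat a dried standard with 50 µL each of pyridine and MSTFA at 60 °C for 30 minutes, add an alkane, and inject it six times. If areas agree within about 5%, blame the automated derivatization and check reagent delivery, mixing and equal reaction times, or keep derivatizing in vials. If both peaks scatter, check the syringe, septum and liner. If only lactate does, suspect an active liner.

For the cultures, add carbon-13 lactate before drying and run a medium blank. Wear gloves, because fingerprints carry lactate.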